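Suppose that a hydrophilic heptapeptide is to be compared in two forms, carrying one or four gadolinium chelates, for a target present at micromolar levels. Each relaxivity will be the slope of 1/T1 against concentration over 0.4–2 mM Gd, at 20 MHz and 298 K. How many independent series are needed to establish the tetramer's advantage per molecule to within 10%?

The analysis declares a quantity constant without testing it. When such a restriction is false, the fitted parameters shift to compensate. In simulation work, fixing the noise too low similarly makes a fitted energy curve wiggle to follow every leftover discrepancy.

Here the restriction is constant relaxivity, and the slope does the compensating. Even a short hydrophilic peptide with one chelate can double its r1 between about 0.02 and 2 mM, apparently by associating and tumbling more slowly. If only the monomer does so, the tetramer's advantage could be roughly halved, and replication would merely sharpen the wrong ratio.

Spend the samples on range first. Measure both compounds at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, calculating r1 = [1/T1 − 1/T1(buffer)]/c for each tube. Quote a single relaxivity only where the whole set is constant. Otherwise compare the dilute plateaus, multiplied by Gd per molecule, and let the scatter of replicated blanks and dilute tubes determine the number of series.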